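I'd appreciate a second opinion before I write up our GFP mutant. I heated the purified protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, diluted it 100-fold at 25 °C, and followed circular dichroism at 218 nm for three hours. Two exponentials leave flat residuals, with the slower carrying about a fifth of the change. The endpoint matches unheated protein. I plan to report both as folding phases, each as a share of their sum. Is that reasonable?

Yes, go ahead. Extra care is needed when GFP refolding is read by chromophore fluorescence, because immature molecules can fold and then light up slowly, adding a phase that resembles folding. You measured ellipticity at 218 nm, which reports backbone structure. A folded barrel contributes essentially the same signal whether or not its chromophore has oxidized, so you need no separate maturation measurement or correction.

Keep your fit, θ(t) = θ∞ + A1·exp(−k1·t) + A2·exp(−k2·t). The flat residuals give you no reason to add a term. Report both rates, along with A1/(A1 + A2) and A2/(A1 + A2), and estimate their uncertainties from independent refolding runs.

Give your mixing dead time, and compare the fitted starting value with the unfolded baseline, since some structure may form before the first reading. Describe the fractions as shares of the observed ellipticity change, and cite the agreement with unheated protein as evidence that secondary structure was recovered.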